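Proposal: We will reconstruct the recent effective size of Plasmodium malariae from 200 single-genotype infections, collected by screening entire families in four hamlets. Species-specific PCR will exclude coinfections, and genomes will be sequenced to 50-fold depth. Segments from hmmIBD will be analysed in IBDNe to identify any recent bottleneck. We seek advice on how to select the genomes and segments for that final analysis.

Review: Stray falciparum reads are the familiar hazard with this species, but the PCR screen deals with the main source. I am more concerned that recruitment in clusters will yield genomes only one generation from a common parent. A few such pairs contribute a great deal of sharing, which a demographic fit can express as an event in quite another period.

People under one roof may carry sibling parasites. In simulations modelled on falciparum, segments less than 1.5 generations old are partly responsible for a dip about 20 generations ago, even when calling is accurate. That would look just like the bottleneck you seek. Other laboratories' findings are inconsistent, and P. malariae needs its own test.

Choose your filters by simulating a smooth history with your sample size, marker density and plausible recombination rates. Save the genealogies, delete true segments below that age and the calls overlapping them in each pair, and see whether any dip recedes. Start from 2 cM, because 4 cM retains relatives' segments and can compromise older estimates.

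Field segments have no known ages, so propose several pruning thresholds extending past clones to pairs sharing a quarter to half of their genomes. State that this proxy is unvalidated, calibrate it against inflation of recent estimates, and commit to reporting any dip as a possible artifact.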